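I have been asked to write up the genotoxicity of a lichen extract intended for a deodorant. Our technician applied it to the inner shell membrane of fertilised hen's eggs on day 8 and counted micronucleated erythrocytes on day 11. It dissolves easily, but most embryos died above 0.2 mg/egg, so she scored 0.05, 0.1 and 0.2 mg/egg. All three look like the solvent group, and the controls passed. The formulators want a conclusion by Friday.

The natural first move is to write "negative up to the maximum tolerated dose". But my limit is well below 1 mg/egg, and day-8 embryos can die at doses too small to induce micronuclei. Benzo[a]pyrene is missed in just this way.

I need a retest with one application on day 9, still sampling on day 11. Embryos may then tolerate roughly two to ten times more. What matters most is finding the limit afresh, since our old doses would waste that gain. I will take range-finding past 2 mg/egg, then test at least three doses up to the highest that leaves 40% viable, alongside solvent and positive controls.

Could I spread more extract over days 8, 9 and 10 instead? That can raise the total, but it has no demonstrated advantage for detection.

Support for day 9 comes from few compounds, so my range-finder must show whether this extract is really better tolerated. On Friday I will report the question as open and give a date for the retest.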